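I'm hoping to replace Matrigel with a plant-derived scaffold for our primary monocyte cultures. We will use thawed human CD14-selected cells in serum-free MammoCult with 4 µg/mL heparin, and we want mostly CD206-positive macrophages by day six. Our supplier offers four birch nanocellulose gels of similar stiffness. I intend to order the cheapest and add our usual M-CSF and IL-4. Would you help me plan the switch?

Choose by surface chemistry, and order the phosphorylated gel. Under your conditions it induces CD206 without added cytokines, about as well as M-CSF plus IL-4 on plastic. Expect around four in five cells to be positive, against one in five in unmodified gel. Carboxylate and sulfate seem to fall between, so matching stiffness won't give you matching cells.

Start with autoclaved 0.5% gel carrying about 0.84 mmol/g phosphate. Mix 19 parts with one part 10× PBS, then 20 parts of that with one part concentrated cells, reaching 2 million per mL. Plate 40–50 µL, add medium to 200 µL and feed 100 µL on day three.

Your supplier's preparation may behave differently, so run about three donors against plastic with and without cytokines. On day six, digest with cellulase and compare live yield and CD206 within donors.

Keep the cytokines if you need conventional M2a cells. If M2-like cells will do, drop them once the gel gives adequate yield, clearly beats untreated plastic and nears the cytokine control.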